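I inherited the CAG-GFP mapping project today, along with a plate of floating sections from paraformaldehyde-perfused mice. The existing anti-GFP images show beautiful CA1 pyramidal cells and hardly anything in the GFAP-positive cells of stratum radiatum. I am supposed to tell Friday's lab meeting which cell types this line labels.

Pictures like these arise either when astrocytes lack GFP or when fixation leaves their GFP poorly detectable. Bright neurons cannot tell me which. Before blocking, I'll heat sections in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes, then stain and image them alongside unheated neighbors, including nontransgenic tissue in both sets. If more GFAP-positive cells show GFP while controls stay blank, I'll map with heating. The evidence for this fix is slim, so I need that comparison before calling astrocytes negative.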